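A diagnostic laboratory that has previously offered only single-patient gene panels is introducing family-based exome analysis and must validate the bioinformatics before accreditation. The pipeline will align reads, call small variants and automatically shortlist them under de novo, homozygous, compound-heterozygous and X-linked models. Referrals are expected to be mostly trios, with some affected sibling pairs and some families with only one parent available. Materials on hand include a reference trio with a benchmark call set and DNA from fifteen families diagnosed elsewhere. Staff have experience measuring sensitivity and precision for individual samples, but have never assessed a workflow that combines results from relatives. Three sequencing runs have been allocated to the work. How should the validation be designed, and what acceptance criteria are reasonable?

Validate variant calling and family shortlisting separately, because correctly called variants can still be lost through a relative's genotype. Fix the criteria beforehand, using these as starting points.

1. Sequence the reference trio in all three runs, duplicated in one, with five diagnosed families per run. Require at least 95% of targets at 20x, and report coverage shared across relatives.

2. Benchmark with hap.py within confident target regions. Aim for sensitivity and precision of at least 99% for SNVs and 95% for indels, with similar replicate concordance. Assess homopolymers separately.

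3. Run the fifteen families blind, requiring every in-scope diagnosis on the shortlist. Even 15 of 15 gives a lower 95% confidence bound near 80%, so supplement with simulated variants to reach about 60 cases across all models.

4. Reanalyse with each parent removed, and include sibling pairs. Require retention of causal variants, with uncertain phase or inheritance flagged.

5. Challenge the logic with downsampled parents, missing genotypes, parental mosaicism, differently represented indels and male X calls. No causal variant should disappear silently. Also set a carrier parent to homozygous reference, as can happen beside repeats, and require the compound-heterozygous pair to survive, flagged for review of the parents' reads. For siblings, achieve this by building pairs from their shared variants, then using parental genotypes to rank and phase.

6. Introduce swaps and 5% contamination computationally, requiring detection of all. Expect only about zero to five filtered coding de novo calls per trio.

Lock software versions before testing, and keep these datasets for revalidation after changes.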